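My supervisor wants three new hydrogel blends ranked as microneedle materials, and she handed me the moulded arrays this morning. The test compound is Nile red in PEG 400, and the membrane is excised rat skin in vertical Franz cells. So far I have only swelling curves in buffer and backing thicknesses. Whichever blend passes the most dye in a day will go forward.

What would a zero mean in this ranking? It might mean a poor blend, or it might mean that the needles left the skin. PEG 400 is unlikely to swell them, so once they lose contact with tissue water, the dye has no route through. Resting a perforated weight on top leaves that to chance, and I could reject our best material. The restraint has to be held by the cell clamp.

I will start by fixing skin, roughly 350 µm thick, to the underside of a 0.5 mm steel ring. Resting this on dental wax, I will push the array in at the centre for 30 seconds with a flat syringe plunger. Next comes a stiff steel grid, 28 mm in diameter and 0.5 mm thick, with central openings totalling about 60 mm². The donor sits on that, and the whole stack is clamped to the receiver. The grid stops the array rising, while the ring gives it space to swell. Only then do I add about 1 mL of dye solution and seal the top.

Sampling starts within 15 minutes because dye may appear almost immediately. The receiver needs enough co-solvent to remain a sink, so I will measure solubility across 5–30% and choose from that. I will leave the surrounding skin exposed and measure its contribution in needle-free cells. I will also keep needle density constant, and check insertion before considering a denser mould, since crowded needles can penetrate less deeply.

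Afterwards I will examine every cell for swollen, seated needles and stain with methylene blue for a complete puncture pattern. A zero with only an imprint and unswollen needles gets recorded as a retention failure.

These dimensions have little evidence behind them, and it concerns a single hydrogel on newborn pig skin. Each blend therefore gets a pilot cell to see whether the ring suits its backing and expansion.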